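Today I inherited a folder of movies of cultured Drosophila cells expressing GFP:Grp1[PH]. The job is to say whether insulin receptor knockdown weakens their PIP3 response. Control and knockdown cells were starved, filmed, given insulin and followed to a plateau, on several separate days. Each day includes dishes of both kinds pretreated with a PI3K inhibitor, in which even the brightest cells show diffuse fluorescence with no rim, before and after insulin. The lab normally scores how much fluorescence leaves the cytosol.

What I need to know first is whether this sensor lets go of the membrane when PIP3 is scarce. It does not always appear to. In early embryos expressing it strongly, the poles can stay bright after Torso is removed, and the bright area can widen. Binding to other lipids is one unproven explanation. There I would distrust regional brightness and follow membrane-to-cytoplasm ratios in individual pole buds up to cycle 10 metaphase.

The inhibitor dishes settle the matter for these cells. With PI3K blocked there is no rim, even at the highest expression, and insulin does not create one. I have no persistent membrane signal that could disguise a decrease, so I will use the lab's normal score.

1. I will hide the treatment labels and select cells from the frames before insulin, keeping those that are healthy, in focus and unsaturated. The same brightness range will apply to both groups.
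2. I will draw a cytosolic region in each cell, clear of the nucleus and edge, and subtract background from a nearby empty area.
3. I will average the frames before insulin to get F0, then calculate the response in each later frame as 1 − F/F0. Movement to the membrane makes this number rise.
4. I will plot responses against time since insulin addition, using the inhibitor movies to correct for bleaching if necessary.
5. I will average over one fixed plateau window, then across cells, to get one value per condition per day.
6. I will compare knockdown with control as pairs within days, reporting the mean difference and its confidence interval. The independent experiments are my replicates.

If knockdown cells move less sensor out of the cytosol, I will report a weaker PIP3 response to insulin. The existing movies are suitable for that conclusion.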